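**Handout: What did the preparation make?**

A treatment chosen for one chemical job may also alter other groups, so that the sample contains forms which nobody intended. Peptide analysts meet this when adjusting pH with triethylamine. Even distilled, the base can carry traces of aldehyde, which condenses with amino termini. Unmodified peptide dwindles, and the heavier newcomers can be assigned false identities.

**Exercise**

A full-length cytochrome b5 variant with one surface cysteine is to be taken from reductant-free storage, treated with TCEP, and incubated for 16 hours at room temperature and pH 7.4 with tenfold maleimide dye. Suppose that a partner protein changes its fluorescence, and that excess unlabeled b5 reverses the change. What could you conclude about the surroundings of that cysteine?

**Solution**

Nothing yet. As with the peptides, amines are exposed to something that can modify them: given all night, maleimide attaches to lysines and the amino terminus. Such a probe can give a reversible binding signal even with no cysteine present, so the experiment supports binding but overstates what is known about location. Here the culprit is the reagent itself, so scavenging an impurity won't help.

Instead, make the thiol available and shorten the exposure. Engineered b5 cysteines can form disulfide dimers that survive TCEP, for reasons unknown. Reduce with 10 mM DTT for 30 minutes, verify monomer by nonreducing SDS-PAGE, and desalt thoroughly. Label straight away with fivefold dye for two hours. Interpret the signal by position only once mapping of tryptic peptides finds dye on the cysteine alone.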